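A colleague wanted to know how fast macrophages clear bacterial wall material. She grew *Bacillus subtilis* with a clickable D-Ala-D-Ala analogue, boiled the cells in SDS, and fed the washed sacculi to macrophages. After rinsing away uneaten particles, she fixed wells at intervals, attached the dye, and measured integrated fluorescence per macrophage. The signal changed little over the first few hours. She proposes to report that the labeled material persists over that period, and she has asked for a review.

Her reading is sound. A steady total can mislead when living bacteria inside host cells draw on retained probe after the wash, adding label as quickly as they lose it. In that setting, one has to stop incorporation with a reversible inhibitor and then see whether the signal comes back on release.

Here, the material was boiled in SDS and washed before it ever met a macrophage. Isolated sacculi have no cytoplasm, no precursor pool, and no working synthetic enzymes, and macrophages do not make peptidoglycan. Nothing can put label back into these walls. The incorporation term in dL/dt = I − kL is already zero, so an inhibitor arm would tell her nothing more.

She should go ahead with her usual analysis, subtracting background, plotting total signal per macrophage against time, and confirming that macrophage numbers stay steady. With so little decline, she can say that most of the labeled material remains throughout the period observed. If she wants a numerical half-life, she should extend the same time course until there is enough loss to fit.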